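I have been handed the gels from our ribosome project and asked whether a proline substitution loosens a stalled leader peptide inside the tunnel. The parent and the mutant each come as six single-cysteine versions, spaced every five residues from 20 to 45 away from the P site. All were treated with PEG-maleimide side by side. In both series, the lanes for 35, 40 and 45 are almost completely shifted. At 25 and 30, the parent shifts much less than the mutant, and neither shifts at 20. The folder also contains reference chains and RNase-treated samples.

The main job is to compare parent and mutant directly at 25 and 30, reading less labelling as more protection. I would distrust that comparison if the exposed cysteines levelled off at different heights in the two constructs, since an extended chain with a low ceiling can pass for a compact one. But both series go nearly to completion at all three outer positions. Their ceilings match, and I can use the fractions as they stand.

First, I will measure the shifted and unshifted peptidyl-tRNA bands in every lane and subtract the local background. I will calculate f = shifted/(shifted + unshifted), which also takes care of uneven loading.

Second, I will plot f against distance from the P site, with both constructs on the same axes. Position 20 supplies the protected floor and the outer lanes supply the top, so I have no more cloning to do.

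Third, I will note the interval in which each curve rises. The parent stays low farther out, which means that more of its residues fit in the tunnel. I will set both curves beside the reference chains to see how close each comes to compact or extended behaviour.

Fourth, I will look at the RNase lanes. The protected cysteines should gain label once the chain is released, showing that the ribosome was what hid them. They need not label completely to make that point.

If those controls hold, I will report that the proline makes the chain less compact, giving the boundaries as intervals because the cysteines are five residues apart. I cannot say whether the parent contains one tight helix or is mildly compacted throughout. Nor can I say whether the mutant arrests less well, since extended chains can still stall. If the group wants that answer, I will measure arrest separately.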